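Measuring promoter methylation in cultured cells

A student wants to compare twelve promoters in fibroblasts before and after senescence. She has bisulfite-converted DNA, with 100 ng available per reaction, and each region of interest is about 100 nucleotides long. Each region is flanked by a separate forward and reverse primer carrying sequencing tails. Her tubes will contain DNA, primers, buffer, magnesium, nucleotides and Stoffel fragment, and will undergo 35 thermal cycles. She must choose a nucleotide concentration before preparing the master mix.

Use the conventional 200 µM of each dNTP. Set magnesium as the enzyme supplier directs, optimize annealing with a temperature gradient, and include a no-template control. Confirm product sizes on a gel, then purify, index and sequence the amplicons.

The same polymerase and template call for different handling in inversion probe capture. There, Stoffel fragment fills a gap and Ampligase closes a circle, while empty and chimeric products compete with the correct one. Extra dNTP can reduce the share of inserts, so a 16-hour fill near 50 °C at 5–50 nM is a sensible start. Laboratories report mixed results, and anyone using that format should check by sequencing a titration.

This student's tubes contain two free primers and no ligase, so there is no circle formation to protect. Her reaction is ordinary PCR, which consumes nucleotides as product accumulates exponentially. Nanomolar concentrations would slow extension and run out before giving a useful yield. If a band is weak, she should examine primer design, annealing temperature and damage to the converted DNA.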